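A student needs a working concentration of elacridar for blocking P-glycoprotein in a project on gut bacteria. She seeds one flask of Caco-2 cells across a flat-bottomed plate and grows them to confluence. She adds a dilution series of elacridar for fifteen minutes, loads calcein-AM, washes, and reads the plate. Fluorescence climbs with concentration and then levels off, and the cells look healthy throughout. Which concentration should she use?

Each calcein-AM molecule entering a cell has three possible fates. It is hydrolyzed to trapped, fluorescent calcein with rate constant h, pumped out with constant p, or lost passively with constant d. The trapped fraction sets the signal:

F = K × h/(h + p + d).

Here K covers dye delivery, cell number, and detector gain. Thus F rises if p falls or if h rises. That ambiguity matters between germ-free and colonized cultures, where esterases and pump may be induced together. An enclosed organoid lumen further obscures export.

Her wells share one cell population, treated for only minutes, with the pumps facing open medium. K, h, and d can therefore be taken as constant, leaving p as the variable. Dividing by the vehicle signal gives:

F/F0 = (h + p0 + d)/(h + p + d).

This ratio increases as pumping falls and levels off as inhibition becomes complete. The usual reading holds. She should subtract blanks, plot F/F0 against log concentration, and choose the lowest concentration that reliably reaches the plateau.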